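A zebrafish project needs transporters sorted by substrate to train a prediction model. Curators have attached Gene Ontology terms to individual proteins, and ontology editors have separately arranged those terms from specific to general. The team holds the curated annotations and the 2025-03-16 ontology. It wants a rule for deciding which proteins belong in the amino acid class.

Check every contributing descendant's definition against the requirement that an amino acid crosses the membrane. The reason is that a label combines two premises: the protein performs T, and T is a kind of the root activity. Curated evidence supports only the first, so one false is_a link can mislabel a whole branch. Hence:

Allowed terms = root and descendants − misplaced terms and their descendants.

In this release, subtract GO:0004970 and its descendants from the GO:0015171 branch, because glutamate-gated channels pass inorganic ions. A protein then qualifies if at least one of its direct annotations is allowed.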